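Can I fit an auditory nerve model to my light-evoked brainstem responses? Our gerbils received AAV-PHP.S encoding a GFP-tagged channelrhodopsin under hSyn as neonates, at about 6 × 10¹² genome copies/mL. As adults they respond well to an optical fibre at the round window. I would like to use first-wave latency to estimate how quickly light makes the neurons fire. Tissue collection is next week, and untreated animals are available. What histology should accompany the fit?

**Best answer:** The usual choice is to show green neurons in thin mid-modiolar cryosections and trust hSyn for the rest, but that plane samples only a handful of inner hair cells (IHCs). Under your conditions, expect most IHCs to express the opsin too. Your latency could therefore include a contribution from hair cells and their synapses. Establish who expresses it before fitting.

1. Give both cochleae one hour in 3.7% formaldehyde, followed by seven days in 0.12 M EDTA.
2. Cut **220 µm sections perpendicular to the modiolus**, with the vibratome at 0.02 mm/s and 0.6 mm amplitude. Save one per turn containing an IHC row and the neurons supplying it. This is the decisive step.
3. Block in 16% goat serum with 0.6% Triton for two hours.
4. Add chicken anti-GFP (1:500), guinea pig anti-parvalbumin (1:200, neurons) and rabbit anti-calretinin (1:500, IHCs and some neurons) for 72 hours at 4°C.
5. Follow with secondaries for 48 hours, then clear and mount in FOCM.
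6. Take 30 µm confocal stacks at 40×, stepping 1 µm through neurons and 3 µm through IHCs.
7. Count all cells and positive cells, per ganglion volume for neurons and per 100 µm of row for IHCs. Positive IHCs must exceed the non-neural background mean plus two standard deviations.
8. For each type, calculate survival (total/control density), transduction among survivors (positive/total density) and yield (positive/control density). Use the untreated animals as controls, since vector can reach the opposite ear.

If IHCs are positive, compare your recordings with those from injected ears whose IHCs have been ablated with kanamycin. Similar thresholds and amplitudes would point to neurons as the main source. Latency can nevertheless be longer when labelled IHCs are present, which would bias your fit. That expectation rests on sparse evidence from adult gerbils, so measure the difference in your preparation.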